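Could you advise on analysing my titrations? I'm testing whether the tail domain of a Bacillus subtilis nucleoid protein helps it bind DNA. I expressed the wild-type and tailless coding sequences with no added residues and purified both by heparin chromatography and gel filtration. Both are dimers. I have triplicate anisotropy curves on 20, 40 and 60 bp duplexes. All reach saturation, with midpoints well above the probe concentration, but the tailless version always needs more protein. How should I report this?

Most people would fit the curves and compare dissociation constants, and here that is right. The comparison can mislead when both proteins carry a tag, which may cover a surface that becomes important only after truncation. Yours have no added residues, so there is nothing to cleave or relocate. Calculate KD(tailless)/KD(wild-type) for each of your three lengths and give the uncertainty from your replicates. Since the shortened protein still saturates the DNA, report that the tail contributes to affinity but that binding does not require it.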